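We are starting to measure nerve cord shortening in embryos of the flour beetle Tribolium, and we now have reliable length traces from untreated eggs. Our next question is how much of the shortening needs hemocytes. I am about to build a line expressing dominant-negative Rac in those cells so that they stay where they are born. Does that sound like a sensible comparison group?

Build a line that kills the hemocytes early instead. In Drosophila, immobilized hemocytes keep releasing collagen IV into the head, the gut herniates, the cord warps, and condensation fares worse than with no hemocytes at all. Your design could similarly exaggerate their importance. Verify that the cells are gone everywhere, including their birthplace, before shortening starts. Then calculate 1 − S(ablated)/S(control), where S is the fraction of cord length lost over matched ages. The fly evidence is modest and beetles may differ, so trust a Rac line only after comparing it with ablation.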